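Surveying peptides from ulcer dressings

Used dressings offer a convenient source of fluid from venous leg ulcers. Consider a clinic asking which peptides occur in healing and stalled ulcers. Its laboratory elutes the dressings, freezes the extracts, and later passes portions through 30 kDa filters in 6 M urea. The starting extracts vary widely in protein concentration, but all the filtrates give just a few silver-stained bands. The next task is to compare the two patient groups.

Such lanes cannot yet be read as peptide-poor ulcers. Ultrafiltration with urea as the sole extractant misses peptides, reducing both staining and mass spectrometric identifications. The remedy is to extract again with an additive present before the spin.

Adjust three aliquots of one extract to 280 µg of protein in 100 µL. To each, add 300 µL of freshly prepared 8 M urea in 10 mM Tris, pH 7.4. One mixture should contain 0.05% RapiGest, one 0.1% trifluoroacetic acid, and one neither. Allow 30 minutes at room temperature. Spin at 10,000 g for 30 minutes in buffer-rinsed 30 kDa regenerated cellulose units, following with 100 µL of extraction buffer and pooling.

Enrichment on a silver-stained 10–20% Tricine gel shows that the first preparation understated the sample. Process both patient groups in whichever buffer yields the most unique peptides by LC-MS/MS without digestion. This local check matters because support for the recipe is still modest. Replicate both preparations and injections before declaring a peptide missing from either group.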